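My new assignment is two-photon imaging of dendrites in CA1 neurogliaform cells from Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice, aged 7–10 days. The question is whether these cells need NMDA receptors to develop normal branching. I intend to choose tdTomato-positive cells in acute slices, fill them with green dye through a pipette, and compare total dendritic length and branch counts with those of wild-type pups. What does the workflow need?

Each image stack comes from a cell chosen for its red fluorescence, which reports recombination at Ai14 and does not establish loss of NMDA receptors. At this age, about half of labeled cells keep NMDA/AMPA ratios above 1, and just a quarter lose all synaptic NMDA current. Averaging every arbor could dilute a real branching defect.

Since I already have a pipette on each cell, I can classify it while it fills. I will block inhibition, stimulate stratum lacunosum-moleculare, and measure the AMPA peak at −70 mV. Leaving the stimulus alone, I will add 5 μM DNQX and measure the NMDA peak at +50 mV. Each reconstruction gets its NMDA/AMPA ratio, and cells under 1 should also show little or no absolute NMDA current.

Cells over 1 make useful neighbors for comparison, though they might have lost some receptors. I therefore need reporter-negative neurogliaform cells and wild types too. If those three agree and only the low group differs, that supports a cell-autonomous effect. I will double the fills and compare arbors by measured ratio.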